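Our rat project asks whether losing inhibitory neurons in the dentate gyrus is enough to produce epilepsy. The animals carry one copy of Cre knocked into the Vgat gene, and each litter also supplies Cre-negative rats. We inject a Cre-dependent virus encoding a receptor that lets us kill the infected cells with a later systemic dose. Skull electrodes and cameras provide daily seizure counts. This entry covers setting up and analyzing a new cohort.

Each rat's count reflects its genotype, its surgery and any cell loss. Cre-negative rats differ in both genotype and cell loss, so comparing against them cannot isolate the lesion. Among heterozygous Vgat-FlpO mice, half or more may seize after injection and implantation alone. That evidence is thin and may not apply to rats, so we check directly.

1. Randomize Cre-positive littermates to ablation or control, and operate on all alike. This matters most, because it gives both arms the same susceptibility. Report Cre-negative rats separately.

2. Include receptor virus with saline, and reporter virus with the ablating agent. These controls reveal effects of either component alone.

3. Wait two weeks for recovery, then collect at least seven days of uninterrupted video-EEG before dosing. This reveals existing epilepsy. Record longer for rare seizures, since a rat averaging r per day shows none in T days with probability exp(−rT), or more if they cluster.

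4. Record through dosing and at least four further weeks, scoring each separately. In mice, severe early clusters can give way to control-like rates and then a modest excess, so late recording can miss the clearest effect.

5. Subtract each rat's baseline frequency from its later frequency, then take the ablated mean minus the control mean. Counting affected rats says little if many already seize.

6. Confirm that control rates hold steady, and plot response against baseline. These checks expose drift and show whether susceptible rats respond differently.

7. Match the claim to the data. Baseline seizures permit at most a claim of worsening. Without baselines or carrier controls, state that lesion and susceptibility cannot be separated, even with histology. Note also that prolonged early seizures may promote later ones.

If adequately monitored carrier controls never seize, the concern recedes for this line.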